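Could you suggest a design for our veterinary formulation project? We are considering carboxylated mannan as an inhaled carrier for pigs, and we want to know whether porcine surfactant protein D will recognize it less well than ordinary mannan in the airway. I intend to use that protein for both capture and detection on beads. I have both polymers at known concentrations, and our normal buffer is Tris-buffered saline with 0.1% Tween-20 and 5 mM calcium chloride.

Build the comparison around several calcium concentrations, because a result from your normal buffer may apply only to that buffer.

The effect is established for human mannan-binding lectin. In its sandwich assay, carboxylated mannan reads below native mannan, and 30 or 100 mM calcium chloride lifts the carboxylated signal part of the way back while the native signal stays the same. Capture with porcine surfactant protein D loses less signal on oxidation, so the two lectins are not interchangeable. You will need to find out whether calcium changes the comparison for yours.

First, prepare your buffer with 5, 30 and 100 mM calcium chloride. Make one more version at the calcium concentration appropriate to pig airway fluid, since that is where your question lies.

Second, dilute each polymer from 100 to 0.78 ng/mL in every buffer. Continue downward if readings remain at their maximum, because a saturated native signal can disguise a change.

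Third, give each set of beads the same calcium level for capture, all washes and detection. Subtract blanks made in that same buffer, and compare the polymers at equal concentrations below the plateau.

Fourth, if the difference changes with calcium, supplement the 5 mM buffer with 75 mM sodium chloride. This has the ionic strength of the 30 mM version, so a similar recovery in both would indicate a general effect of salt.

Even for the human lectin, the reason for the recovery is unknown. Close agreement at 100 mM would therefore not show that your carrier is recognized normally in a lung. Remember also that you are measuring sandwich signal, which does not give affinity directly.

If the difference is stable, continue using your normal buffer for screening. If it is not, show all the curves and state that it depends on the buffer. Make the decision about the carrier from the airway-level measurement.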